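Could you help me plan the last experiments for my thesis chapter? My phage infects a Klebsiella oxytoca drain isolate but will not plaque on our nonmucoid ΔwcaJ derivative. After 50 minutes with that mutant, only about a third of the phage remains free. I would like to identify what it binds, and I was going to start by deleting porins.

The usual route is to treat one nonmucoid mutant as bare and assign its binding to another receptor, but colony appearance reveals only bulk capsule loss. Even ΔwcaJ may hold on to large polysaccharide and soak up most phage within an hour, while other rough mutants take up very little.

Postpone the porins and add at least one different capsule mutant. Make hot phenol and water extracts from about 10⁹ CFU of each mutant and the parent. Clear them of protein, nucleic acid and lipopolysaccharide, then compare polymer sizes by 12% SDS-PAGE with alcian blue.

At equal cell densities, titre free phage at 10 and 60 minutes, stopping the parent before its burst. The percentage bound is 100 × (1 − free titre / time-matched cell-free titre).

If binding accumulates only where large polymer survives, pursue that polymer first. If it persists without detectable polymer, make your capsule and porin double mutants. Not every laboratory sees this retention, so verify it in your isolate and confirm any band with capsule antiserum.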